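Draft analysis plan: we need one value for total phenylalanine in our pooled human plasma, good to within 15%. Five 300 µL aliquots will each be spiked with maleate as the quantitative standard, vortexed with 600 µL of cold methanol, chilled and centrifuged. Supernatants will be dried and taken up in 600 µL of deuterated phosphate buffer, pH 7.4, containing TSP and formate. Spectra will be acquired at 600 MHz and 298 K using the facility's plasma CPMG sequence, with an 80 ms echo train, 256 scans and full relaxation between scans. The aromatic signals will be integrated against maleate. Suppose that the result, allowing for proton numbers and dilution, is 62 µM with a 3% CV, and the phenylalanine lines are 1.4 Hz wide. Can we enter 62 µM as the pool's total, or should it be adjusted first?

The main reason to consider an adjustment is that a plasma CPMG sequence suppresses anything tumbling slowly, including small molecules bound to albumin, so it can underestimate phenylalanine in intact plasma. Your samples, however, have had two volumes of methanol. Besides removing protein, that denatures the binding sites and releases weakly bound phenylalanine. The 1.4 Hz lines are consistent with a freely tumbling molecule, so a binding correction for intact plasma would not apply.

The echo train still costs some signal through ordinary relaxation, which full recovery between scans does not restore. Linewidth includes field inhomogeneity and unresolved coupling, so it does not give that loss directly. Taking a typical T2 of one to two seconds for a small molecule in an extract, 80 ms costs about 4 to 8%. Maleate also loses a little, and only the difference affects your ratio. The short pulse spacing usual in plasma sequences keeps coupling distortion small too.

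Could the preparation bias the standard? Your 3% CV would not reveal that, since all five aliquots would share the error. But maleate goes in before precipitation, so liquid trapped in the pellet or lost in transfer takes both compounds with it. Both are soluble in aqueous methanol at these levels, and neither phenylalanine nor the maleate salt should evaporate on drying.

That leaves the other things in the tube. TSP can bind residual protein, but you are not quantifying against it. Formate near 8.45 ppm and residual methanol near 3.35 ppm are well clear of maleate near 6.0 ppm and phenylalanine at about 7.3 to 7.45 ppm. The deuterated buffer does not appreciably exchange the carbon-bound protons you integrate under these conditions. Tryptophan, also released from albumin, has a nearby signal around 7.3 ppm, but that is manageable with ordinary integration at 600 MHz.

None of these points to a bias approaching 15%, and I am confident the method meets your tolerance. Enter 62 µM, unadjusted, as the pool's total phenylalanine.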